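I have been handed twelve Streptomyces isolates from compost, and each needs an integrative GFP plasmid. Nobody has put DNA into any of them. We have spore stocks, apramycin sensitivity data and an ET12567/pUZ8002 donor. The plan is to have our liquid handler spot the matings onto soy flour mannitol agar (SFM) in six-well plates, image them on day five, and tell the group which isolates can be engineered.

First I must duplicate every mating on casein starch agar: 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, pH 7. Both agars get 10 mM MgCl₂. An isolate can grow on SFM yet yield no exconjugants there, so our layout could make a workable strain look intractable. The evidence is narrow and the cause unknown, so paired wells will have to decide for each isolate.

I'll also add S17-1 as a donor. It methylates its DNA, but where the recipient tolerates that, it can give over tenfold more colonies. That makes four combinations per isolate, plus plasmid-free donor controls on each agar.

After 14–20 hours at 30 °C, I'll overlay with nalidixic acid and apramycin at levels checked for each strain. Day five is too early to stop, so imaging will run to at least day ten. The software mustn't reject shiny, nonsporulating colonies, because magnesium can make real exconjugants look that way. I'll restreak those on selective agar without added magnesium or calcium, then check integration by PCR.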